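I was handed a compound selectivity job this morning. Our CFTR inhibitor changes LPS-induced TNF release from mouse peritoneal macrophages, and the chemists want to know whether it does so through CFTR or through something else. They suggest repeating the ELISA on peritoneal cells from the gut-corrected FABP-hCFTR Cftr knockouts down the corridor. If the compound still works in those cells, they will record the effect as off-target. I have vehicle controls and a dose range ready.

A drug response in knockout cells proves an off-target action only if the target is really gone. In this strain I can't assume that, because its marrow-derived macrophages express the human rescue transgene, and alveolar ones reportedly do too. I don't know about peritoneal cells, and channel activity from the transgene in macrophages is unproven. Still, a persistent response could simply be our compound acting on human CFTR.

So my priority is finding nulls that carry no transgene, plus wild-type littermates. Failing that, I'll use LysM-Cre deletion with Cre-matched controls and measure its efficiency, since undeleted cells could respond.

I also need evidence from the macrophages I actually plate. Mouse primers alone could falsely reassure me. I'll run DNase-treated RNA through one assay for the disrupted mouse region and another for human CFTR, alongside wild-type macrophages, CFTR-expressing human epithelium and no-reverse-transcriptase wells. My blot needs an antibody that sees both species.

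I'll call the effect off-target only if it survives in cells shown to lack both forms.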